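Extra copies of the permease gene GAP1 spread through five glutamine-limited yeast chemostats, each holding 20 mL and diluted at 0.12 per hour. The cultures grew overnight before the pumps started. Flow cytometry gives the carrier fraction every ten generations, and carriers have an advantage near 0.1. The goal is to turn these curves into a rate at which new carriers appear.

Each curve records a balance of division and washout. Genotype i, with maximum growth rate rᵢ and half-saturation constant k, grows on glutamine concentration S at gᵢ = rᵢS/(S + k). At dilution rate D, its density obeys dxᵢ/dt = xᵢ(gᵢ − D). Feed concentration S₀ and yield Y give dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y.

Once ancestral growth settles at D, rare carriers gain s = ln(2) × (r_variant/r_ancestor − 1) per 5.8-hour generation. This sets the sweep's slope, leaving the formation rate to explain its arrival time. Wright–Fisher lacks start-up, nutrient dependence and overlapping generations, and compensates with a rate about three- to fivefold too large. Neither matching population size nor obtaining a close fit prevents this.

Therefore, simulate these equations from inoculation with Poisson divisions, washouts and mutations, including competing beneficial mutants. Train a neural posterior estimator on 10,000–100,000 runs from broad log-uniform priors, then fit each culture. The resulting rate remains model-dependent. Evidence for the bias's size is narrow, so check it by fitting both models to simulated vessels with known rates.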